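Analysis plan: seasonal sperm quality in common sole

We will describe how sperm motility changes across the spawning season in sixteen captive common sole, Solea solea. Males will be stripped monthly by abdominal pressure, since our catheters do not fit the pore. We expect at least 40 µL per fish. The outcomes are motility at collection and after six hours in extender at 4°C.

Milt will be drawn, with any urine, directly into syringes preloaded with 160 µL of extender. We will obtain its volume by subtraction and top up to four parts extender per part milt. Stripping is unlikely to exclude urine, which appears to activate sperm, so measuring before diluting could make handling damage look like a poor month. Because support comes only from Senegalese sole, the first session will also include dry collection from every male, in alternating order. We will compare fresh and stored motility within males before fixing the procedure.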